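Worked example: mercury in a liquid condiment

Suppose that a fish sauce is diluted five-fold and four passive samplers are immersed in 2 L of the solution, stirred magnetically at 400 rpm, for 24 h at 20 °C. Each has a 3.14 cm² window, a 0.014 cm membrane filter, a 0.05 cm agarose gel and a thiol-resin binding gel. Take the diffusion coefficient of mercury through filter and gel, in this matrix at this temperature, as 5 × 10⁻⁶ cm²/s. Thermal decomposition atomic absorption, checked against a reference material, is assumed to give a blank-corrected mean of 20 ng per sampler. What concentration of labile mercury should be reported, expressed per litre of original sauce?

Let's follow a mercury atom through the day. It starts out bound to chloride, an amino acid or a peptide, and dilution lets it redistribute among those ligands. Stirring brings it to a window, and it diffuses across 0.014 + 0.05 = 0.064 cm of filter and gel. Steady flux develops within minutes, which is negligible against 24 hours. If its complex gives it up to the resin, it stays tightly bound through retrieval until the furnace releases it. If it is locked in a large or inert complex, it is left behind, as we intend for a labile measurement.

Does an atom arriving in the last hour come from a depleted solution? We calculate C = MΔg/(DAt), which is (20 ng × 0.064 cm)/(5 × 10⁻⁶ cm²/s × 3.14 cm² × 86,400 s), or 0.94 ng/mL. Our 2 L therefore holds about 1,900 ng of labile mercury, and the four samplers remove 80 ng. That is about 4% by the end and 2% averaged over the run, too little to matter.

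Could our atom be held up in the still liquid outside the filter? That layer would have to be a sizeable fraction of 0.064 cm to matter. With brisk stirring it is roughly 0.01 to 0.02 cm, which alone would lower uptake by about 15 to 25%. However, sideways diffusion in the gel enlarges the effective collecting area by a similar proportion, so the two largely cancel. Slower movement of complexed mercury is already covered by our matrix-specific diffusion coefficient.

We can therefore use the standard calculation. The diluted solution contains 0.94 µg/L, and multiplying by five gives about 4.7 µg of labile mercury per litre of original sauce, operationally defined by these samplers at five-fold dilution.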